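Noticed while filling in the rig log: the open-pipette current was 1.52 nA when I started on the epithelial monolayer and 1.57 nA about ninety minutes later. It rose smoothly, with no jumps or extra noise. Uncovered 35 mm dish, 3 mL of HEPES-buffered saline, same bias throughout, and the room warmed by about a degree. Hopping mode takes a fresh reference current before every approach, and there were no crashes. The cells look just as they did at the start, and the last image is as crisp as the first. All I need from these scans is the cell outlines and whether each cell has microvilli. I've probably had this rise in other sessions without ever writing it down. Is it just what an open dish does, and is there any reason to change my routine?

Yes, that is just what an open dish does, and there is no reason to change your routine.

The rise is about 3%. Saline conductivity increases by roughly 2% per degree, so the warming could account for more than half of it. The rest needs only about 40 µL of evaporation from your 3 mL, which is quite ordinary over ninety minutes. That would raise the osmolality by around 4 mOsm/kg, too little to matter for these observations.

Because hopping mode takes a fresh reference before each approach, the setpoint remains the same fraction of the current and the pipette stops at essentially the same distance. Your cell outlines and microvilli calls are unaffected, as the crisp final image confirms. The same goes for earlier sessions with a similar gentle drift.

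I would only take another look in these cases:

- The current jumps suddenly or becomes noisy, which suggests a chipped or partly blocked tip and calls for a new pipette.
- The rise approaches 10% at a steady temperature, as it might over many hours or on a heated stage. Exchanging the bath for fresh saline at the same temperature then restores the osmolality.

Keep jotting down the start and end currents so you know what is normal for your rig, and carry on scanning.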